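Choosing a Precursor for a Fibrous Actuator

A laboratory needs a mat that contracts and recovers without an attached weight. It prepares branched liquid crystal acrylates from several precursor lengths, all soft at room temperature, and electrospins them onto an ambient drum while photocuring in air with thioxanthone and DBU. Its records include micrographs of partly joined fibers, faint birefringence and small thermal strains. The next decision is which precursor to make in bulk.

Repeat the series with the collecting surface near 50 °C before choosing a precursor, staying below each uncured material's clearing point. Ranking the existing strains could merely identify which formulation lost least order while waiting to gel. Such fibers are fixed only by crosslinking, and moderate heat apparently accelerates cure more than relaxation.

Because this benefit has only qualitative support in one chemistry, retain unheated counterparts. Use ample initiator throughout, namely 8–16% thioxanthone and 12–20% DBU on oligomer mass. Wash the specimens in dichloromethane, then select the collection condition using both electron and polarized microscopy.

Next, calculate each theoretical crosslink density as (4 − 3R)/(2Mn + RM). Here Mn is the precursor molar mass, M is the tetrathiol molar mass, and R, kept under 0.5, is twice the molar ratio of tetrathiol to diacrylate. Plot reversible load-free strain against density, scanning either side of roughly 1 mmol/g. Expect an intermediate optimum, since sparse networks forget their orientation and dense ones hardly move. Scale up the precursor nearest that optimum once X-ray scattering confirms alignment.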